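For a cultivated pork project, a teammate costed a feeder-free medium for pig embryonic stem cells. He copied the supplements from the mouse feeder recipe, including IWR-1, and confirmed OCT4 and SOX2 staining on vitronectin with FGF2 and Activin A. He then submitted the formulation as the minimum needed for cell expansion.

Calling this minimal is premature, because IWR-1 may counter WNT from feeders he has removed. Bovine cells require it on feeders but, without deliberate WNT activation, retain both markers for at least four passages without it on vitronectin with these growth factors. Reports conflict, and pigs need their own test. He should cross 0 or 2.5 µM IWR-1 with 0 or 3 µM CHIR99021, a WNT activator, for four to five passages, alongside withdrawal on feeders. If only unopposed CHIR99021 erases markers on vitronectin, omission merits long-term validation.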